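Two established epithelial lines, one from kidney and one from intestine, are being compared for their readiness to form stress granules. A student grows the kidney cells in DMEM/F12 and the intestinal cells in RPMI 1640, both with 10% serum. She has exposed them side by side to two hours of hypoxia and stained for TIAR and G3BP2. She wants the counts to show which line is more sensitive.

Ranking these counts directly could credit the cells with a difference caused by their media. Each count reflects a cell line, an exposure and a medium together. Sharing a chamber equalizes only the exposure. DMEM/F12 has about 0.5 mM sodium pyruvate, whereas standard RPMI 1640 has none, and pyruvate can inhibit hypoxic granule assembly. A low kidney count could thus mean either insensitive cells or a suppressed response.

It follows that both lines need the same medium, and that it must let granules form. Rinse both into high-glucose DMEM with glutamine, 10% serum and no sodium pyruvate, and wait about an hour. Remove half the volume, expose for two hours below 1% oxygen with a reflush midway, and fix at once. Compare the percentages with double-positive cytoplasmic foci, using at least 100 cells per condition in triplicate.

Whether inhibition extends from glioblastoma to these epithelia is uncertain. Add a group with 1 mM pyruvate restored, retain a growth-medium group, and give each a normoxic control. Subtracting the add-back percentage from the pyruvate-free percentage estimates the suppression in each line.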